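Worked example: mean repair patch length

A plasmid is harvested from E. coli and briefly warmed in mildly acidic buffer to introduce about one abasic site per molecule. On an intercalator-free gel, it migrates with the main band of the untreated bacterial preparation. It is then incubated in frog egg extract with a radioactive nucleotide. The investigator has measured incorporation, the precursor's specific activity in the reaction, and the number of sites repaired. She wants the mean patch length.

The history of a substrate determines whether it needs further preparation. When a lesion is installed by ligating an oligonucleotide into a plasmid, the product is relaxed. In frog egg extract, relaxed circles can greatly understate patch length, so they should be compared with a portion supercoiled by gyrase.

Here the plasmid was never opened and resealed. It acquired negative supercoils in the bacterium, and the gel shows that it kept them through the acid treatment. Gyrase is therefore unnecessary, and the ordinary calculation applies.

First subtract the radioactivity incorporated into an equal amount of undamaged plasmid. Divide by the measured specific activity to obtain moles of the labeled nucleotide inserted. Convert this to total nucleotides using that base's expected share of the patches, allowing for the fact that acid-induced sites arise at purines. Finally, divide by the moles of sites repaired.

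Report the result as a mean across many sequence contexts, for initially supercoiled DNA at the stated extract concentration. A mean does not reveal the distribution of individual patch lengths.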